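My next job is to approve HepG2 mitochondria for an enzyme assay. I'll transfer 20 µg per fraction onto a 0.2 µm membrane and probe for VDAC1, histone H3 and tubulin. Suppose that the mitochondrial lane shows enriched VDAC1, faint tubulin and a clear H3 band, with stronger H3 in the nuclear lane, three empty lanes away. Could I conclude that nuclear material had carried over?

Spillover during loading comes to mind first, but the empty lanes make that implausible.

I'd still be naming a contaminant from one marker, which misleads whenever the marker has another owner. At zebrafish tail wounds, for instance, a macrophage reporter also labels some neutrophils and inflates the macrophage count. Similarly, c-Jun and Jun-D belong to HepG2 mitochondria as well as nuclei, so their bands can incriminate a clean fraction.

My marker, though, is H3, a structural chromatin protein that clean HepG2 mitochondrial fractions don't appreciably contain. A clear band would mean nuclear carryover. I'd repeat the 720 × g spin for 7 minutes, recover mitochondria from the upper 70% of the supernatant, and blot again.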